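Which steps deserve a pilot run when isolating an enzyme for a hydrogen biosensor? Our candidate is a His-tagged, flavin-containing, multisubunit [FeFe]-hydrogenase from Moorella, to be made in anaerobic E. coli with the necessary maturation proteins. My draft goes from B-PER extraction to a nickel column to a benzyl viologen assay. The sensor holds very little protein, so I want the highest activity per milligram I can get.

Pilot the cell breakage. With the similar complex HydABCD from Caldanaerobacter, expect at least fortyfold more dye activity from sonication in DTT and FMN buffer than from B-PER, possibly through harm done by the detergent or its unprotected incubation. Protein elutes either way, so seeing your own enzyme on a gel would not settle the matter.

Make two extracts from a single pellet, both with nitrogen-saturated solutions and argon flushing. One follows your draft. For the other, use 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. Sonicate at 20% amplitude, 5 seconds on and 5 off, until the pulses total 20 minutes. Spin both down and compare hydrogen-dependent benzyl viologen reduction per milligram, with nitrogen-saturated blanks.

Fresh dithionite is worth a separate with-and-without test, provided your resin can take it.

Build the sensor from sonicated material if B-PER is plainly worse. If it isn't, follow your draft and verify that the purified enzyme is still active.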